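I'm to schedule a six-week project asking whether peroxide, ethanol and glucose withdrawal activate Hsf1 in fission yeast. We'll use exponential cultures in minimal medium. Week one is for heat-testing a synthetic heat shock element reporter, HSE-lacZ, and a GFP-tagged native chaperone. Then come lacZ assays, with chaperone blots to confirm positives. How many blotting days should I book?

Booking blots only for positives assumes that readouts which agree on one input are interchangeable for the rest. But a regulator may favor different targets under different inputs, and then each successive filter removes real responses.

That is probably what happens in budding yeast, where reporters that all respond to heat can split: HSE-lacZ sees peroxide but hardly starvation, and tagged Hsp26 and Btn2 do the opposite. If mine behave likewise, starvation would never reach a blot, peroxide would fail there, and I'd dismiss both.

Labs disagree even in budding yeast, so I need my own check. I'll give weeks two and three to both reporters against all three stresses, across doses and times, with matched mocks. Each stress keeps whichever reporter responds reproducibly, and one is enough to make a candidate. I'll book the pilot blots now, and the remainder once I know which stresses need them.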